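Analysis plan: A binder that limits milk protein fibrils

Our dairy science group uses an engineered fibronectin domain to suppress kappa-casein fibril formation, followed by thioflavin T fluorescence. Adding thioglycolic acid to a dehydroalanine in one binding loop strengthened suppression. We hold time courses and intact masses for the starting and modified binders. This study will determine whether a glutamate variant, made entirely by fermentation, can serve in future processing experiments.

**Working assumption.** We will treat the improvement as belonging to the chemical product. Glutamate resembles the added group, but translation cannot reproduce the D/L mixture left by thiol addition, or any loop rearrangement caused by the reactions. Support for this caution is sparse and concerns a different side chain, so we will test it directly.

**Primary comparison.** One concentration series will cover the starting binder, the adduct, the glutamate variant and the glutamate variant put through identical reactions. The main contrast is adduct against glutamate. Treated against untreated glutamate will estimate the effect of processing.

**Supporting analyses.** Adducts at adjacent positions will test for a general benefit of negative charge. The treated starting binder will be checked for mass changes. Where a nucleation and growth model fits, unseeded curves will supply combined rate constants, and reactions with about 30% seeds will isolate elongation.

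**Decision rule.** Fermentation alone will be adopted only if glutamate matches the adduct in dose response and inhibited steps. Otherwise we will retain chemical modification and assay every scaled batch, since epimers have identical masses.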